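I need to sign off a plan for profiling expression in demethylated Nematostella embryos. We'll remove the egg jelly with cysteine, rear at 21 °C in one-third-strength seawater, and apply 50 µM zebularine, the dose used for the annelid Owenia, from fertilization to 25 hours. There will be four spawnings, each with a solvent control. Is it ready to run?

The husbandry belongs to this animal, but the treatment comes from another. What one species tolerates can poison the next while hardly affecting the intended target, and living in salt water doesn't make two embryos equivalent. With an annelid's dose in an anemone, I'd be sequencing sick embryos and crediting their distress to lost methylation.

So it isn't ready. Cytidine analogs don't carry over dependably among invertebrates. In Nematostella, zebularine is highly toxic even at 10 µM and demethylates only modestly, and decitabine and 5-azacytidine share both faults. The non-nucleoside GSK-3484862, at 5 µM, takes methylation from about 12% to 2% with normal morphology.

I'll ask for a pilot of GSK-3484862 around that dose, beside zebularine and solvent, in three crosses. We'll score gastrulation and survival, measure methylation by shallow enzymatic sequencing, and let the loss in our own hands decide how many spawnings we need.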